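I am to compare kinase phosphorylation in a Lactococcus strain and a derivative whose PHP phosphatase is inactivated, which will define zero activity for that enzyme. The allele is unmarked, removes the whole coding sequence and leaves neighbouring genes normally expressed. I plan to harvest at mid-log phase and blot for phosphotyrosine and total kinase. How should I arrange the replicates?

Polarity is the usual worry in an operon, but the neighbours are expressed normally.

More important, every replicate will rest on a mutant taken as zero. Damaged genes can go on supplying enough product to matter, as with the supposed null of the fly receptor Draper, whose leftover protein probably keeps neuronal pruning going. Likewise, a PHP phosphatase mutated at a metal-binding histidine can look dead on artificial substrates and still dephosphorylate its kinase, which would shrink my difference.

That requires some phosphatase protein to exist, however, and this strain has no sequence from which to make it. My zero is real.

I'll grow four independent cultures of each strain, paired by day, and run each pair on one gel within the linear range of detection. Then I'll divide phosphotyrosine by total kinase and compare the paired log ratios, counting cultures as the replicates.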